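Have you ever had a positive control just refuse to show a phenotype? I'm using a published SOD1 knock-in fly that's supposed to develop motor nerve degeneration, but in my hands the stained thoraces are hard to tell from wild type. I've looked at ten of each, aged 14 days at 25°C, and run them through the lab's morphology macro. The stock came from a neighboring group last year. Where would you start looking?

I don't have bench experience of my own, but I'd start by checking that your flies match the paper in allele, zygosity, age and muscle. My best bet is that they are heterozygous or too young, with the macro the next suspect.

1. The genotype may not be what you expect. Strong Sod1 knock-in phenotypes generally need homozygotes, and severe alleles such as G85R mostly die around eclosion, so plentiful healthy adults at day 14 would be a warning. A sick stock can also lose its allele or accumulate suppressors in a year. Check balancer markers and sequence across the mutation in several flies of the class you dissect. If it's wrong, get a fresh stock from the originating lab.
2. You may be looking too early or in the wrong place. Degeneration reported in leg nerves or abdominal terminals need not appear in flight muscle. Match the published tissue, sex and temperature, and for a milder allele add days 28 and 40. If many mutants die before day 14, sample earlier, because you are selecting the healthiest survivors.
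3. The macro may miss the damage. HRP persists on failing terminals, and on flight muscle total length can stay normal or even rise while synapses deteriorate. Score your existing images blind for breaks, swellings and bouton number, and inspect the masks over the raw stacks. Add Brp or Synapsin next time, identify boutons by HRP alone and score the fraction that retain the marker.

This week, I'd genotype the stock, rescore the images and run climbing and flight tests, ideally against the matched wild-type knock-in. Impaired flies with the right genotype point to the tissue or readout, while healthy ones point to age or background. Ten per group should reveal a strong phenotype, so I wouldn't add more yet.

If everything checks out, outcross for five or six generations and ask the authors for raw example images. Running those through your macro is a cheap test of whether it can detect their phenotype at all.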